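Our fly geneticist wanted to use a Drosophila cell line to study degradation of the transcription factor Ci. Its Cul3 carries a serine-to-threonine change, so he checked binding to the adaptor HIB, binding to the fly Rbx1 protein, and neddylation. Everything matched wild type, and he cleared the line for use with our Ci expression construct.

Clearance is premature, because he never measured whether HIB holds Ci. A subtle cullin change can weaken that contact in a normally assembled ligase, although the evidence is scant and comes from human cells.

He should briefly block the proteasome to level Ci inputs, then compare Ci recovered per precipitated HIB with vector, normal Cul3 and variant at matched expression. He should also silence Cul3 and HIB separately in this line and several wild-type lines. If Ci accumulates only in the others despite effective silencing, his line's pathway is probably already off.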